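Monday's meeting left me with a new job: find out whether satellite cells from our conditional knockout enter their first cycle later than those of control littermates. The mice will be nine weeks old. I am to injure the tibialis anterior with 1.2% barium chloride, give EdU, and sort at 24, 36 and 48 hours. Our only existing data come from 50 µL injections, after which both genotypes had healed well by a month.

Before copying that dose, I should ask what it does on day one. A 50 µL injection wipes out most satellite cells and itself delays division, so both genotypes could look sluggish. Healing proves little here, because proliferation catches up by about day four. I will give both groups 10 µL, accepting that roughly half the cells will still die. Support for that exact volume is slim, so I will pilot at 18 and 48 hours, divide injured by uninjured counts for each genotype, and record cell numbers beside every EdU percentage.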